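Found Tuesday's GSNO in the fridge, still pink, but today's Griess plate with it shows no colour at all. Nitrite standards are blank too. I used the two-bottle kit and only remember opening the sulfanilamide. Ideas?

You probably left out the second reagent, NED. Sulfanilamide alone gives a colourless intermediate, and blank nitrite standards point to the detection step rather than your GSNO.

- Test a fresh top standard with sulfanilamide for 5 to 10 minutes in the dark, then add NED (typically 50 µL of each). It should turn magenta within minutes.
- If it does, rerun the plate. Adding NED late may give colour, but I wouldn't trust the numbers.
- If it stays blank, make fresh nitrite standard, then replace the reagents.

Intact GSNO gives little Griess signal, so measuring it requires the Saville version, with and without mercuric chloride. Pink means some GSNO remains, but check its concentration at 335 nm (about 920 M⁻¹ cm⁻¹) or make it fresh.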